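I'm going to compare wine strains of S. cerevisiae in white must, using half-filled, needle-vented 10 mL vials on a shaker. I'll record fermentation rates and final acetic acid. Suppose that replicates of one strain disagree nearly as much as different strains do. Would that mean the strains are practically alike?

I couldn't conclude that, since shaking can add enough scatter to hide modest differences. In these vials, 5 mL repeats better unshaken. Cutting to 3 mL shaken to afford more replicates would worsen scatter and push acetic acid and acetaldehyde far beyond wine levels, despite normal-looking mean CO2 curves.

Other labs' findings are mixed, so I need my own check: one strain, with six still and six shaken vials at 5 mL. If standing still clearly reduces both standard deviations and coefficients of variation, and concentrations are wine-like, I'll compare the strains unshaken.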